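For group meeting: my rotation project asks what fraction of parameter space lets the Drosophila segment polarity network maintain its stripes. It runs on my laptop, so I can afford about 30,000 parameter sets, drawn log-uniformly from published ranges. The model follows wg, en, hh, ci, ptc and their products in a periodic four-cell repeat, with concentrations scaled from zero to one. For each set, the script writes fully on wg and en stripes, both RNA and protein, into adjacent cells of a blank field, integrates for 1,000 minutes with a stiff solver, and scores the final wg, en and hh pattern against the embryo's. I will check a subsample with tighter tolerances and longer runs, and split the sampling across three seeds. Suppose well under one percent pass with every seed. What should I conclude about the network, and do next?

A pass rate well under one percent sounds like fragility, but we are sampling many dimensions at once. With around fifty parameters, allowing each ninety percent of its range would leave only half a percent of the space. Sample size is not the difficulty, since that rate would give us about 150 successes. The seeds will reveal sampling noise, and tighter tolerances and longer runs should catch numerical errors and slowly fading stripes.

All those checks share the same starting state, though. We supply wg and en, while ci, ptc, hh and their products begin at zero. Support for wg through Ci therefore has to wait for transcription and translation, and Hh must accumulate to prevent that Ci from being converted into repressor. Meanwhile, our initial wg RNA and protein are decaying, and en depends on them. Unless wg can sustain itself, the stripes may run down before their support arrives. Slower decay or earlier Ci could let the same feedback loop survive, whereas a longer run is unlikely to recover stripes already lost.

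So we risk rejecting parameter sets that would hold a complete pattern perfectly well but cannot build its missing parts in time. The embryo does not face quite that test, because ci and ptc are already expressed as the stripes come to depend on each other. We can be fairly sure this race exists in the model, though we cannot yet tell how many failures it explains.

For now, we should report only the fraction that reaches the pattern from this particular start. Next we rerun 5,000 of the same sets from the full pattern, with hh in the en cells, ci outside them, ptc flanking them and the corresponding proteins present. If many failures become passes, we use that start for the maintenance estimate. If few do, the low fraction more likely belongs to the model and its sampled ranges.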